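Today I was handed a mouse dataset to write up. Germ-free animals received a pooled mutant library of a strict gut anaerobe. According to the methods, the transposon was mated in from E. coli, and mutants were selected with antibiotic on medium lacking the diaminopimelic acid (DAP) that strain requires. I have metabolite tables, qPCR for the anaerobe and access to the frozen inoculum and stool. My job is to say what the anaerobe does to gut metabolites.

Ordinarily I would confirm colonisation by qPCR and assign every difference to the anaerobe, but that assay is blind to donor E. coli that survived selection and settled in the mice. So I will plate the inoculum aerobically, both with DAP and without. Even with clean plates, I need shotgun profiles of the stool, controlled with blanks, germ-free samples and spiked donor. I will confirm any E. coli through donor markers and culture. If it is there, I must describe a mixed exposure and hold off attribution until a donor-free repeat.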